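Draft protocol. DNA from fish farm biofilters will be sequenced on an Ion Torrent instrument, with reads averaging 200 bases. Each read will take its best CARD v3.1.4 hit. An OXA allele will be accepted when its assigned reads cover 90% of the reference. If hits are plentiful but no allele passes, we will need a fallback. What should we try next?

Comments. Coverage is being judged after similar references have competed for reads. Where entries repeat the same stretch of sequence, one can take reads that another needs, leaving gaps in a gene that is actually whole.

I would suspect that before blaming your libraries. This release carries OXA-4 in full and also in shortened form, as OXA-33 and OXA-140. You could reject a gene that is present, while lowering the threshold could admit it under several names. Use this fallback, and apply it to passing entries too.

1. Align the hit references with their family, and merge contained entries into their full-length allele, without assuming OXA-1.
2. Remap to that allele alone. Gaps caused by competition should close.
3. Assemble each sample and compare complete genes with full-length references.
4. Accept the allele when the assembly and mapped reads agree at its distinguishing positions.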